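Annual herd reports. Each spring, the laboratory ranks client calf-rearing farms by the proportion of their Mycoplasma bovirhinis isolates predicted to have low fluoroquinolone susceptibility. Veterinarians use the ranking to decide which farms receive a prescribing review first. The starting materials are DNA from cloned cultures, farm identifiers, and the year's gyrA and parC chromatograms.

Tallying the existing chromatograms is tempting, but it can make badly affected farms look best.

1. Amplify and sequence the divergent homolog parC′ from every isolate with its own primers. It commonly accompanies parC and often holds the only Ser80 change, which type-strain primers silently miss.
2. Count isolates combining a GyrA Ser83 substitution with a Ser80 substitution in ParC, ParC′ or both (E. coli numbering), because GyrA alone discriminates poorly.
3. Measure minimum inhibitory concentrations on a subset before ranking farms, because the role of parC′ has not been functionally tested.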